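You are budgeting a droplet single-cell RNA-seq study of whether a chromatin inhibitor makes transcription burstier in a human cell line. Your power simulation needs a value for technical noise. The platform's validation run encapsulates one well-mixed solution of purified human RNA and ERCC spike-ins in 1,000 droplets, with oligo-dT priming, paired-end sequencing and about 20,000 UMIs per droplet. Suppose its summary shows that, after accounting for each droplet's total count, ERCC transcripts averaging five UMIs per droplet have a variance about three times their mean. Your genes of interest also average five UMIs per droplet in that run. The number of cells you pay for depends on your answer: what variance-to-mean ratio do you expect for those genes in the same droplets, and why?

Every droplet samples the same solution, so the number of molecules of any transcript should follow a Poisson distribution. Capturing and sequencing each molecule independently leaves it Poisson, however low the efficiency. The starting expectation at five UMIs is therefore a variance of five. The spike-ins show fifteen, which would require their recovery to vary by roughly 60% between droplets, beyond what total counts explain.

Droplet volume and overall bead quality are poor explanations, because adjusting for totals should remove most of their effects. UMIs largely remove amplification noise, and a well-mixed solution has no biological variation. Matching the mean also rules out a simple abundance effect, but it does not make the two kinds of RNA equivalent.

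ERCC transcripts are synthetic molecules with poly(A) tails of only about two dozen bases, whereas human messages generally have much longer ones. With oligo-dT priming, a short tail could make capture more sensitive to differences in primer supply or reaction conditions between droplets. Assuming human RNA supplies most of the 20,000 UMIs, the total tracks human message recovery. It would then correct your genes well while leaving fluctuations peculiar to spike-ins uncorrected. That mechanism is my inference, but I see no comparable reason for ordinary human transcripts to vary so much against their own pool.

Borrowing the ERCC value would thus probably triple your assumed technical variance and have you paying for unnecessary cells, especially since burstiness is itself estimated from variance above that baseline.

I expect a variance-to-mean ratio close to one, perhaps slightly above, and would put 1.1 in the simulation, though results differ between labs on whether endogenous genes are closer to Poisson than spike-ins. Before ordering, make one check by calculating the same depth-adjusted ratio for human genes near five UMIs in the validation count matrix, which needs no new sequencing. I am fairly confident the answer will be much nearer one than three, though less sure that tail length explains all of the excess in the spike-ins.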